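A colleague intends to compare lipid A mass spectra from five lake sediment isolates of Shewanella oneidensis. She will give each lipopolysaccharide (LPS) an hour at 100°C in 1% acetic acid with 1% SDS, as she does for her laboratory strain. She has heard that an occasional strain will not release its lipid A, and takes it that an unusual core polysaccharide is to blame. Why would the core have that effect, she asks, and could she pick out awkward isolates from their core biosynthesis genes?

The effect is real. Several strains of Burkholderia pseudomallei release lipid A under her conditions, while another takes four hours in 4% acetic acid and 4% SDS. Shewanella may or may not include such strains.

Her explanation is less secure than she assumes. A different core could make the LPS harder to cleave, but the trouble might equally lie in the preparation, with aggregated material for instance. Gene content would therefore be a poor basis for exempting any isolate from a direct test, and a wrong prediction would send uncleaved LPS to the spectrometer.

The essential addition is a gel. She should put a little of each LPS through her usual hour, including the laboratory strain as a positive control, and run equal treated and untreated amounts on SDS-PAGE. After silver staining, a cleaved sample will have lost its O-antigen ladder, or its intact band if the LPS is rough.

Any isolate that keeps this pattern goes into 2% acetic acid and 2% SDS at 100°C for about four hours, with an aliquot removed for the gel every hour. If that fails, she repeats the series with 4% of each. Success would give her usable conditions, although it would not tell her why the sample resisted.

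For an isolate that needs this extra treatment, she should also hydrolyze an independent preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours and compare the spectra. Matching spectra could still share acid damage, so the laboratory strain must go through both the usual and the stronger conditions. Losses of 80 Da for phosphate, 131 Da for aminoarabinose, or whole acyl chains would show which apparent strain differences the treatment can create.

I recommend that she skip the gene screen, test all five isolates, and give each main sample the gentlest treatment that removes its intact LPS.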